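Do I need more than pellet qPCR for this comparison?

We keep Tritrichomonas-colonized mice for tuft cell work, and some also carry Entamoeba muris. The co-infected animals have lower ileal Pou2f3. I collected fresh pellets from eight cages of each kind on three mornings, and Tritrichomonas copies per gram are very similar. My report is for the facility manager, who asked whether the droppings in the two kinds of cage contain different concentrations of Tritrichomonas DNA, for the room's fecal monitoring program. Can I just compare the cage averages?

Yes, you can. Pellets become misleading when they are used as a stand-in for the population inside the animal. Cecal Tritrichomonas can decrease without a matching fecal change, so anyone trying to explain your Pou2f3 difference would need cecal measurements from the same mice.

Your manager, though, asked about DNA in droppings, and droppings are what you measured. Nothing is being inferred about another part of the gut, and dissecting animals would not improve the answer.

Confirm that the samples fall within your standard curve and that the extraction blanks are clean. Convert the results to log copies per gram, then average the three mornings to get one value for each cage. Compare the two sets of eight values with Welch's t-test, and back-transform the difference and its confidence interval into a fold change. The interval matters because a nonsignificant test alone does not show that concentrations are alike.

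If that interval is narrow and close to one, tell the manager that both kinds of cage have similar fecal concentrations of Tritrichomonas DNA.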